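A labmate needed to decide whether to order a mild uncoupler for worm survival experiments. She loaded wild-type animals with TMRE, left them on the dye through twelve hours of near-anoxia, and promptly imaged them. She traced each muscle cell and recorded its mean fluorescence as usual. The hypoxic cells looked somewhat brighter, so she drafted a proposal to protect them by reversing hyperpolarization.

Review: The order should wait. Hypoxic mitochondria develop protein aggregates without any transgene, and TMRE lights these up. Her cell outlines include them, so even depolarized muscle could appear hyperpolarized.

She should segment mitochondria permissively, locate bright puncta with one rule for both groups, and remove each with a border one resolution width wide. She can then compare background-subtracted medians per worm against same-day controls, scoring puncta on their own. Whether aggregate staining reflects potential is unknown. The proposal has support only if the remaining signal is still elevated and collapses under FCCP.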